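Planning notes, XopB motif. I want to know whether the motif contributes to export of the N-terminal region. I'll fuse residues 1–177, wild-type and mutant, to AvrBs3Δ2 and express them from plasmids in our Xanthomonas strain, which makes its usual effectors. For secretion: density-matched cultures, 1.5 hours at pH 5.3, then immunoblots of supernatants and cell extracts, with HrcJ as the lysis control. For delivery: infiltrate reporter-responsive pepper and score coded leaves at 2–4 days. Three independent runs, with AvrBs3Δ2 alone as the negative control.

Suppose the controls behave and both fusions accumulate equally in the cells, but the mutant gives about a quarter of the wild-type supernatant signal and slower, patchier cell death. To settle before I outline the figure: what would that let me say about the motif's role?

The fusions are expressed from plasmids and share the type III apparatus with the native effectors. HrcJ reports lysis, so it says nothing about how well that apparatus is working. Could the mutant fusion be obstructing the channel and lowering export generally?

Any burden from plasmid expression or the AvrBs3Δ2 portion applies to both constructs, and they accumulate equally. To explain a fourfold difference, the motif change itself would have to turn an exportable protein into an inhibitor. Jamming is mainly a problem with tightly folded passengers that the apparatus cannot unfold, whereas AvrBs3Δ2 is a readily exported reporter and is identical in both fusions. A small change in the N-terminal targeting region is far more likely to weaken recognition than to create a plug. Nothing here points to obstruction, so it does not change my reading.

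Equal cellular levels argue against poor expression or instability inside the bacteria, and HrcJ-free supernatants argue against leakage. The lack of cell death with AvrBs3Δ2 alone shows that the response depends on the XopB sequence. Slower, patchier death with the mutant then agrees with the blots, indicating that less protein reaches plant cells, although some still does.

I can say that the motif contributes to efficient secretion and translocation of XopB residues 1–177, and that export is reduced but not abolished by this mutation. The roughly 75% reduction applies to secretion in culture, provided the bands are in the linear range. Leaf scores support the direction of the effect without giving a fold change.

The figure will show the constructs first, followed by extract and supernatant blots with HrcJ and quantification from the three runs, and then representative leaves with scores for days 2–4. Its title will be "The motif promotes efficient export of the XopB N-terminal region."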